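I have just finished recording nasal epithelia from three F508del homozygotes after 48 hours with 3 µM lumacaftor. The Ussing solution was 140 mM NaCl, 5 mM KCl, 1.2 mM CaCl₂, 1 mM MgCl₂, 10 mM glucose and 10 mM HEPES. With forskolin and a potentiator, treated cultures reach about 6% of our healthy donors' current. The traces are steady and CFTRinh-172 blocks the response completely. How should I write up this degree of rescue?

Remeasure before calling the rescue weak, because your solution lacks phosphate. Lumacaftor-rescued airway cells can lose more than half their CFTR current without it. Healthy cells keep theirs, so the percentage drops too, however clean the traces look.

1. Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to both chambers' solution, and cut KCl to 0.1 mm to preserve total potassium at about 5 mM. Use separate calcium and phosphate stocks, adjust to pH 7.4 at 37°C, and check for cloudiness.
2. Leave sodium on the apical side, since phosphate gives no benefit without it. Use amiloride to silence sodium channels.
3. Run lumacaftor, vehicle and healthy inserts in this solution. From their CFTRinh-172-sensitive currents, report 100 × I(lumacaftor)/I(healthy), with the vehicle percentage beside it.
4. Run sister inserts without phosphate at equal potassium, chloride and pH. The evidence for this effect is narrow, so confirm it in your nasal cultures.

Describe the existing 6% as a phosphate-free measurement and a probable underestimate. Do not scale it up by an assumed factor.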